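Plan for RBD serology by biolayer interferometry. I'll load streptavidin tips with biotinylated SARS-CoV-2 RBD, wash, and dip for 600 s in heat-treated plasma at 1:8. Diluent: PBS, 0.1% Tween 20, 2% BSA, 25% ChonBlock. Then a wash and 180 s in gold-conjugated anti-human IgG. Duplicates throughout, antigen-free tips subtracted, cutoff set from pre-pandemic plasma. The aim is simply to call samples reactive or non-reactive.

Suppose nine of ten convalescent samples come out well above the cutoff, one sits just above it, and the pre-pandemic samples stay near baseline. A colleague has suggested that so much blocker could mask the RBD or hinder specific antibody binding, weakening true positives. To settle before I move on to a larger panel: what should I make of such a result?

Let's ask what the blocker would have to do to mislead us. It would need to cover RBD epitopes, or hinder binding, enough to push true positives below the cutoff. Blockers mainly occupy nonspecific sites through weak interactions, while our RBD is held by biotin and recognised by high-affinity antibodies. Extra viscosity might slow binding a little, but we allow 600 seconds, and the cutoff comes from plasma in the same diluent.

Now we look at the result. Nine of ten samples are well above the cutoff, so the RBD is clearly accessible. We can't exclude a modest signal loss, but reducing the blocker could raise background from 1:8 plasma and worsen the separation.

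Does the borderline sample suggest masking? Convalescent antibody levels vary widely, so one weak responder in ten is unsurprising, and is the simpler explanation.

We should read this as an assay that separates reactive from non-reactive plasma, with no sign of harmful masking. We have nine clear reactives and one weak reactive, which we'd repeat and report as equivocal if it straddles the cutoff. We can keep the diluent and move to the larger panel, which will establish sensitivity and specificity.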